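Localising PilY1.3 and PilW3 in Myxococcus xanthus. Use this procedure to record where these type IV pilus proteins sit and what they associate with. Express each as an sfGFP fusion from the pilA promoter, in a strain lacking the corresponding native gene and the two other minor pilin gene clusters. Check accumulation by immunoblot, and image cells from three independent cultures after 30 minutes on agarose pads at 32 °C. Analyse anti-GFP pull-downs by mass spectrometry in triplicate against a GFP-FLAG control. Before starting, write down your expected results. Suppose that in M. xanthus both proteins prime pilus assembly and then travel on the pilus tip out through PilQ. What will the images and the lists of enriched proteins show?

I first picture where the tags have to go. Both start in the periplasm, where sfGFP folds and fluoresces well, so brightness doesn't worry me much. There should also be room for them in a priming complex at the inner membrane.

Leaving is harder. A pilus is roughly 6 nm wide and fits closely through PilQ, while sfGFP adds a rigid barrel of about 3 by 4 nm. On PilW3 it would project sideways, and on PilY1.3 it would enlarge an already bulky cap. A favourably placed tag might pass through ahead of the tip, but obstruction seems likelier. With the native gene and both other clusters deleted, no untagged protein can substitute. An immunoblot would look fine either way.

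I therefore expect fluorescent foci at the poles, often both, with some envelope signal from excess protein, but no spots travelling outward on pilus tips. The cells will probably have few or no external pili and poor pilus-dependent motility. Pull-downs should still enrich PilY1.3, PilW3, the other cluster 3 minor pilins and probably PilA, perhaps with some machine components. These results would describe priming complexes held inside the cell, so they would not argue against the native proteins reaching the tip. I'd first compare motility and sheared surface PilA with untagged complemented strains, then look for tip localisation by immunolabelling a small tag, such as FLAG, that preserves function.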